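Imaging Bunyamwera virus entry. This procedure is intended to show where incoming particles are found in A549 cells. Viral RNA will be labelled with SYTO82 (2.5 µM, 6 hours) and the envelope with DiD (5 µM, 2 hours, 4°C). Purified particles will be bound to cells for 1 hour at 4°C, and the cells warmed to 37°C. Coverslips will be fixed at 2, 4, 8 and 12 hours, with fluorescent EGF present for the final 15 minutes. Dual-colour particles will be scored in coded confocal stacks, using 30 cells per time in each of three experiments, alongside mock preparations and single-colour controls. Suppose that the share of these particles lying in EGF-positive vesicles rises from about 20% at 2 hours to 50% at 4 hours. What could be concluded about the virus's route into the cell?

Let's start with what separates our particles from ordinary virus, which is the two dyes. Could they damage it? To mislead us, they would have to reroute most of the visible particles, whereas a modest loss of titre would change little. A lipid probe and a noncovalent RNA stain leave the attachment glycoproteins chemically unmodified, so wholesale rerouting is unlikely. Comparing labelled and unlabelled titres would be a simple check.

Now we compare 2 hours with 4 hours. Both get the same 15-minute EGF pulse, so both mark a similar set of mainly early and maturing endosomes. EGF can itself stimulate uptake, but that brief exposure is matched. Chance overlap should also be similar, and would need to grow by thirty percentage points to explain our result. The mock and single-colour controls cover dye debris and bleed-through.

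What might not cancel is the denominator, since particles that fuse stop being dual-coloured and surface particles may detach. For loss alone to turn 20% into 50%, three quarters of the particles outside EGF vesicles would have to vanish selectively, which our counts per cell would show. Fusion from within the marked vesicles would instead make us underestimate arrival.

So we can reasonably conclude that incoming particles are endocytosed and, between 2 and 4 hours, increasingly occupy endosomes that also receive EGF, with genome and envelope still together. That supports an endosomal route. It does not by itself identify the uptake machinery, implicate the EGF receptor or locate the fusion event that starts infection.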